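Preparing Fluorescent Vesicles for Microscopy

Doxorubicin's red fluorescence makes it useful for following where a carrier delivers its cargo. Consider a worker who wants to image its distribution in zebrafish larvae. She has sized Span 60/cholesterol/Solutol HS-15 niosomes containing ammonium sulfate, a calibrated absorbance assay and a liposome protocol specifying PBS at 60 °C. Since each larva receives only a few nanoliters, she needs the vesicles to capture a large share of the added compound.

Loading conditions must suit the membrane. These surfactant bilayers are already permeable to doxorubicin at ambient temperature, and heating reduces capture, seemingly by running down the ammonium gradient. Transfer the vesicles to 0.1 M Tris at pH 9.0, add one volume of 1 mg/mL drug per nine of suspension, and keep them dark and unheated for about 60 minutes. Measured capture is typically about twice that in PBS, probably because alkalinity favors the neutral, permeant form. Some is independent of the gradient, as a Tris-filled control will show. Remove unentrapped drug before imaging.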